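Dear student,

A hasty chemist, seeing no hydrogen from an illuminated dye, might call the dye useless. Yet some dyes work only as aggregates, and the concentrated ascorbate supplied as an electron donor can dissolve them, probably by displacing their counterions.

Likewise, a protein that deteriorates at body temperature may seem inherently fragile. But the detergent added to keep it soluble probably lowers its melting point, so it starts the test partly unfolded. In both cases, a plentiful helper shapes a result that gets blamed on the sample. Now consider your plan.

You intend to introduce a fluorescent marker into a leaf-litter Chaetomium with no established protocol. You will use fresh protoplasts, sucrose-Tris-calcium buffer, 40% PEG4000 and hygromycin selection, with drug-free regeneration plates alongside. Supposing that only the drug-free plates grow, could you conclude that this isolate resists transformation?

You couldn't. Sucrose is your plentiful helper, and I would suspect it before abandoning the isolate. Growth on those plates establishes only survival.

In Ilyonectria, the buffer sugar can decide whether transformation works at all. Mannitol at 200 g/L succeeds where sucrose nearly fails, even in a species that regenerates better on sucrose. Nobody knows why, and your fungus may differ.

Cross mannitol, sorbitol and sucrose with 20%, 40% and 60% PEG, in triplicate, using each sugar in both buffer and PEG solution. Keep protoplasts, DNA and plates constant, and choose by transformant count.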